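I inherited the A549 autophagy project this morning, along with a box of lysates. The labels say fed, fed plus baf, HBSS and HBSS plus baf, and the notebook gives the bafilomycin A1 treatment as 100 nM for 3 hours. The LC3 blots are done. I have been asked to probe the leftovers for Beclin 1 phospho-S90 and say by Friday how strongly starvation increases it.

I could save gel space by running just the baf pair, but that would spoil my denominator. This much bafilomycin can drive S90 phosphorylation in fed cells, so starvation could look weaker than it is. A band in that fed lane wouldn't mean that the medium had run out.

I'll load all four and work out P, phospho-S90 over total Beclin 1. Friday's number is P(HBSS)/P(fed), strictly from the drug-free tubes. Beside it I'll put P(fed plus baf)/P(fed). The evidence is too thin to predict that ratio in A549, and if it rivals starvation, I'll try shorter treatments that still build up LC3-II.

Reactive oxygen species are the likely cause. To check, I need fresh fed wells given 5 mM N-acetylcysteine for an hour, followed by baf or vehicle. I'd expect the induced band to disappear. Those wells stay separate, since the antioxidant may affect autophagy itself.

Flux is still normalized LC3-II with baf minus without, in each medium. I'll see whether p62 loss in the untreated pair agrees.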